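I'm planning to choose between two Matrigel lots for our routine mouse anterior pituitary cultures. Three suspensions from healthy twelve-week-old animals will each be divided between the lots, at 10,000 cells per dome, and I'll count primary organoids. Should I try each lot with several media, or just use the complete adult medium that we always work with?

Ranking two candidates under one setting can mislead if that setting is badly suited to one of them. Gene-finding programs trained with the same length of flanking DNA, for example, can be unequally handicapped, though the reason is unknown.

In pituitary culture, that danger arises with neonatal cells. The rich adult recipe suppresses their outgrowth and hides their advantage, so age comparisons also need a medium reduced to RSPO1, EGF, p38 inhibitor and cholera toxin.

Your lots, however, will receive identical adult cells, in the medium established for them and in which the winner will actually be used. Use complete medium alone, and compare the lots within each suspension.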